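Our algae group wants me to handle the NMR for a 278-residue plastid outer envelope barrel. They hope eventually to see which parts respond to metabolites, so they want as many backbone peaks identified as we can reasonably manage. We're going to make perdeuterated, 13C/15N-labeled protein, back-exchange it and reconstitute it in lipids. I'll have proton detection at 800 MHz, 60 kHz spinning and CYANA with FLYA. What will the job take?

Even excellently resolved spectra of a deuterated barrel this size can give FLYA only about a quarter of the sequence when the input is the six standard 3Ds. One extra pair can bring that to about half. Whether an algal barrel behaves the same way is an open question, but that is enough reason for me to budget for eight spectra.

I'll begin by recording (H)CANH and (H)(CO)CA(CO)NH for CA, (H)CONH and (H)CO(CA)NH for CO, and (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH for CB. I'll hold a second slot a few weeks later.

In between, I'll pick peaks and describe the experiments in a custom library. My tolerances will be 0.07 ppm for 1H and 0.4 ppm for 13C and 15N, with ten runs, a population of 50 and 15,000 iterations. A shift passes if eight or more runs agree. A residue counts only if it has at least two assigned backbone atoms and adjoins another that does too.

Then I'll decide what the second slot is for. Should coverage already satisfy the group, I'll verify it and finish. Should lots of peaks be absent from (H)CANH itself, I'll need to examine motion, back-exchange and sample quality. Faint or missing linking peaks would send me to sensitivity first, perhaps through longer averaging of the poorest spectra. Peaks with several competing neighbors would mean going ahead with the pair.

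For that I can use the 4Ds, (H)COCANH and (H)(CO)CACONH, or the 3Ds that connect nitrogens, (H)N(CO)(CA)NH and (H)N(CA)(CO)NH. I'll record both members of whichever I choose, repeat the calculation and walk through the accepted stretches in the spectra to catch confident mistakes.

After that, I expect more spectra to contribute only 5–10% of the sequence. Approaching two thirds would mean about a dozen spectra and manual extension, which I'd treat as a separate project. For now I'll book the two slots and give the group a planning figure of about 140 residues.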